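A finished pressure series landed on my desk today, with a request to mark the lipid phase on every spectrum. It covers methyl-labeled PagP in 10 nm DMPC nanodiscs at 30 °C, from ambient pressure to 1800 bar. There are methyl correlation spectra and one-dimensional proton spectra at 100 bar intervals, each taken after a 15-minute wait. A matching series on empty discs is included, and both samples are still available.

Which curve should supply my labels? Empty discs should gel around 60 × (30 − 25) = 300 bar. But a small embedded barrel can act like an extra 10 °C, adding 600–650 bar, so I expect the PagP sample to turn over near 900–950 bar. Borrowing the empty-disc boundary could put "gel" on about six mostly fluid spectra.

That correction isn't established across proteins, and even its sign could change. I'll plot acyl-chain intensity against pressure for both samples, find the sigmoidal inflections, and subtract to get my own offset. Only the loaded curve will determine the labels.

A steady decline won't count as gelation. I'll ask for a repeat at 34 °C, where the inflection should move up, and a control in a low-melting unsaturated analog, where it should disappear.

Past the transition, my caption will read, "Outer lipids are gelled, with a probably fluid-like layer around the protein." NMR averages over the lipids, so the two disordered inner shells are an inference from scaffold-free simulations. Wherever an interior methyl fades, I'll search for a growing partner peak before blaming relaxation.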